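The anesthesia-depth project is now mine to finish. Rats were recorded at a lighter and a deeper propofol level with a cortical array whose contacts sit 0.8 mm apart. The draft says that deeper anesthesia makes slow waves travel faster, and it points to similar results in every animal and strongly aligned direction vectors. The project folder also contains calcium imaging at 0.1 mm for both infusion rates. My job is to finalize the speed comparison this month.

I should shrink the imaging resolution step by step to that of the array and see whether the two depths keep their order. A sparse array merges differently directed timing gradients into a smaller net gradient, which reads as a faster wave. If deep anesthesia produces more intricate fronts, it could win for that reason alone. The merging would also align the vectors, and would do so in every rat, so neither argument in the draft excludes it.

I will select stable stretches and make versions at 0.1, 0.2, 0.4 and 0.8 mm. In each, I will filter at 0.1–5 Hz, find upward Hilbert-phase crossings of −π/2, and cluster them into waves from scratch. Arrival times T give speed as 1/|∇T|, and phase optical-flow vectors u give planarity as ‖Σu‖/Σ‖u‖. Both go on plots against spacing, alongside wave count and interwave interval. A second pass using local minima will check the detector's influence.

The draft's claim stays only if deep anesthesia remains faster toward 0.1 mm. If the order switches, I will describe it as scale-dependent. Calcium is a slow, indirect signal, so a switch would show that spacing can produce our electrode result without proving it is the whole explanation.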